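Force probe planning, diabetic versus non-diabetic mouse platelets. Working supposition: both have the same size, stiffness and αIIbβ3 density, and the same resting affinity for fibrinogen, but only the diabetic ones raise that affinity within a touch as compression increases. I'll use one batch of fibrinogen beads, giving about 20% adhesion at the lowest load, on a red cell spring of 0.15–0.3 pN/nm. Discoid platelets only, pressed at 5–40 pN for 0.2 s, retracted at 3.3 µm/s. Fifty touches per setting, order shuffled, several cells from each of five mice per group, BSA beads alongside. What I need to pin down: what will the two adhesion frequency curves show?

Adhesion frequency reflects the mean number of bonds per touch, n, through P = 1 − exp(−n). At a fixed contact time, n depends on receptor and ligand densities, binding kinetics and contact area. The starting frequency of 20% corresponds to about 0.22 bonds per touch in both groups, assuming the lowest load causes little activation.

Harder pressing could enlarge the contact and raise adhesion without any sensing. For a simple elastic contact, area scales with force to the two-thirds power, so going from 5 to 40 pN could give roughly four times the area and an adhesion frequency near 60%. The real increase may be smaller, since a platelet is not a smooth elastic solid. The non-diabetic curve therefore need not be flat.

However, geometry could separate the groups only if they deformed differently or offered different numbers of receptors. Here size, stiffness and receptor density are equal, and the beads are shared. After subtracting the BSA background on the −ln(1 − P) scale, the diabetic to non-diabetic ratio at each load cancels the area term. Shuffling prevents touch history from tracking load.

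The curves will start together near 20% and separate as compression increases. The non-diabetic curve will show whatever rise contact area provides, while the diabetic curve will climb more steeply, with the excess reflecting its force-induced gain in affinity.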